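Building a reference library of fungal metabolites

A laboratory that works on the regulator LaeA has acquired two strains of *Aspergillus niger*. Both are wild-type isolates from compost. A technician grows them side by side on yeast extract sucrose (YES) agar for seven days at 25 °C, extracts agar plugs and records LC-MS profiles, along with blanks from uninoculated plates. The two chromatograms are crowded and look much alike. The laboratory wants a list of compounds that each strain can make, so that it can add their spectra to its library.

YES can mislead when a mutant lacking LaeA is compared with its parent. It lets the mutant make asperrubrol, atromentin and JBIR86, which require LaeA on Czapek yeast autolysate agar. Here, however, both strains are wild type and the goal is an inventory, so there is no regulatory defect to conceal. Abundant production is just what the task needs. Use the YES profiles as they are. Remove features that come from the blanks, identify the remaining peaks against standards or reference spectra, and enter each compound with its strain and growth conditions.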